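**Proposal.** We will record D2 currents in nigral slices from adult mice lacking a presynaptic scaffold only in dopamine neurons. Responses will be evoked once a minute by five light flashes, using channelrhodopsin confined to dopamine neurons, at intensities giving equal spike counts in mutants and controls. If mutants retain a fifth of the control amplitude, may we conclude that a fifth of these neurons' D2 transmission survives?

**Review.** Uneven opsin expression is the familiar concern, but matching spike counts answers it. The design does resemble those in which one source is disabled and another keeps up the shared output, hiding part of the deficit. For that to happen, the stimulus must engage the second source. An electrode does so in this tissue: it recruits norepinephrine axons, which can provide about half of a mutant's D2 current and must be suppressed with UK14,304.

Your flashes, however, excite only dopamine neurons. Norepinephrine axons carry no opsin and are not recruited, so the evoked current belongs to the cells you manipulated.

The conclusion would stand as worded, and no α2 drugs are needed. Average three stable peaks per cell, average within and then across mice, and report the simple mutant-to-control ratio with its confidence interval.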